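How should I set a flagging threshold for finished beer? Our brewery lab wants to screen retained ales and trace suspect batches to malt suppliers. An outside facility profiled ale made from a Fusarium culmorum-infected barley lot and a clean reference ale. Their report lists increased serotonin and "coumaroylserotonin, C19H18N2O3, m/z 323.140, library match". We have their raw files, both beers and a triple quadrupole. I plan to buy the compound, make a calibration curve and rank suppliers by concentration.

Check the marker's acyl fragment before setting any threshold. In this kind of beer, the 323.140 feature can give cinnamoyl at 131.050, whereas coumaroylserotonin gives coumaroyl at 147.044. The oxygen missing from the acyl half is on the amine, so the formula stays the same. Increased serotonin and a broad library match do not exclude this. You could get an excellent calibration curve and clear every supplier because you were monitoring the wrong isomer.

1. Open the facility's spectrum from the affected ale and calculate precursor minus acyl ion. From the calculated precursor, 323.139, cinnamoyl at 131.049 leaves 192.090, fitting oxygenated serotonin or an isomer. Coumaroyl at 147.044 leaves 176.095 for serotonin, and caffeoyl at 163.039 leaves 160.100 for tryptamine.

2. Buy the standard and run your extract with and without a spike. A separate peak with a different acyl ion excludes the reported name. If retention and fragments agree, calibrate as planned.

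3. If you find cinnamoyl, start with 323.1 → 131.05 and test 103.05 and 77.04 as qualifiers. Optimize collision energies using the affected ale extract. Keep 323.1 → 147.04 while developing the method so you can distinguish the coumaroyl isomer.

4. Search for relatives. A feature at 307.144, tentatively cinnamoylserotonin, may elute slightly later. Look for the same three cinnamoyl fragments and an amine ion at 177.103, formed by loss of 130.042.

5. Verify that your transitions coelute, correspond to the facility's feature and respond more strongly in the affected ale than in the reference.

6. Report relative responses for a putative oxygenated cinnamoyl-serotonin derivative. Its amine structure is unconfirmed, and concentrations must wait for a matching standard.

7. Now measure the spread among known clean batches and see whether independently confirmed affected batches stand above it. Base a provisional threshold on that.

Support for this marker is thin across barley varieties and fungal isolates. Repeat the fragment check for each new beer matrix, and test the malt itself before blaming a supplier.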